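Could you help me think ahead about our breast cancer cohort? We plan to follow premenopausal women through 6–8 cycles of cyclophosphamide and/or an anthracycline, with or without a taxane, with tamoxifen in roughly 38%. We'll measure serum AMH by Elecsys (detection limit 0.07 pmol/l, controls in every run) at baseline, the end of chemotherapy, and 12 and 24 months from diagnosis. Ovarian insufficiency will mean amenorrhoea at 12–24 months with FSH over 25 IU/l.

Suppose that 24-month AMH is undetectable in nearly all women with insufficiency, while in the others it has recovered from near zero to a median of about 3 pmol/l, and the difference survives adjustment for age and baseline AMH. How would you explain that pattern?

I start from the source of AMH, the granulosa cells of small growing follicles. Chemotherapy destroys these follicles, so AMH collapses in almost everyone, and recovery depends on surviving primordial follicles entering growth over the following months.

Could tamoxifen create the split? It would have to push AMH from about 3 to below 0.07 pmol/l, more than fortyfold, whereas any effect is likely to be modest, and most participants won't take it. It can disturb menstruation, but your FSH requirement limits false diagnoses on that account.

I also wonder whether the women with insufficiency were simply older or started with fewer follicles. Both probably contribute, but the difference survives adjustment, so they are unlikely to explain it all.

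I would read the pattern as a real difference in surviving ovarian reserve. Women who retain enough primordial follicles rebuild a small growing pool and regain measurable AMH. In those with insufficiency, too few remain, so AMH stays undetectable, oestradiol and inhibin B feedback falls, FSH rises and periods stop. Differences in cyclophosphamide exposure and individual susceptibility plausibly explain the variation beyond age and baseline AMH. A median of 3 pmol/l suggests partial recovery, so those women may still reach menopause early.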